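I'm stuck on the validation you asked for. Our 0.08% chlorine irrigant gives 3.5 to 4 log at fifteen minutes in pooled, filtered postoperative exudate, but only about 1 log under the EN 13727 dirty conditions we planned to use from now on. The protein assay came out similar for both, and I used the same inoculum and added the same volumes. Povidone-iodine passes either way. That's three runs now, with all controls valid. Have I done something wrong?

Probably not. With chlorine, the load's composition matters more than its total protein. EN 13727 dirty conditions contain 3 mL/L sheep erythrocytes alongside 3 g/L albumin, while your filtered exudate has no cells. Haemoglobin and cellular thiols consume chlorine rapidly, so this load can understate killing. Povidone-iodine probably has enough reserve to pass either way.

To confirm it, run albumin alone, albumin with erythrocytes, exudate alone and exudate with the same erythrocyte addition. Measure free and total chlorine at one and fifteen minutes in parallel uninoculated tubes, diluting into range and using sample blanks. If kill and residual chlorine both fall wherever cells are present, you have your answer.

If albumin alone suppresses the kill, check that the 30 g/L stock ends up at 3 g/L, and that you compared protein at the same stage of dilution for both loads.

I'd change our plan and try peptone with low albumin. Clean conditions alone overstate killing, probably because they lack exudate's chlorine-consuming peptides. Suspend the inoculum in 15 g/L casein peptone, 5 g/L soy peptone and 5 g/L sodium chloride, pH 7.2. Mix one volume with one of 3 g/L albumin, wait two minutes, then add eight of irrigant, giving 2 g/L peptone and 0.3 g/L albumin. The match is approximate, so check it against your pool at one, five and fifteen minutes, adjusting the load if needed.

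Keep the standard dirty load for any EN claim, with exudate and the peptone load as supporting evidence for acute wounds with little blood. Keep your three runs, as they show a reproducible difference. Bear in mind that even 4 log falls short of the standard's usual 5 log requirement.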